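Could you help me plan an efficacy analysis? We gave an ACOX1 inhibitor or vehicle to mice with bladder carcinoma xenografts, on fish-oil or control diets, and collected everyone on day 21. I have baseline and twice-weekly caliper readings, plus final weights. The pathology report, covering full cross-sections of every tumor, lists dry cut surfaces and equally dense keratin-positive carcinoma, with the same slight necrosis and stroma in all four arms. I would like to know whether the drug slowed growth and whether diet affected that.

You can use the volumes and weights you have.

Size becomes unreliable when treatment changes what a tumor is made of. There is limited evidence that ACOX1 inhibition on a fish-oil diet can deplete cancer cells while fluid, necrosis and possibly stroma maintain the bulk. In that event, efficacy should rest on non-necrotic, pan-keratin-positive cells across whole sections. Your report, however, describes dry tumors of matching composition in every arm, and it covers complete sections. A gram of tumor represents about the same amount of cancer throughout your experiment, so the ordinary analysis applies.

1. Convert each caliper reading to volume as length × width² ÷ 2, taking the shorter dimension as width. Confirm that the arms began at comparable volumes.
2. Plot each mouse's growth curve along with the group summaries. Account for every animal randomized, and explain any missing readings.
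3. Keep the primary endpoint named in your protocol. If that is final volume, model its logarithm with terms for diet, drug and their interaction, adjusting for log baseline volume. Inspect the residuals for unequal spread.
4. Estimate the drug-to-vehicle ratio within each diet, with a 95% confidence interval. The percentage reduction relative to vehicle is 100 × (1 − ratio).
5. Use the interaction term to judge whether diet altered the effect. Significance on one diet and not on the other does not establish a difference between them.
6. To compare growth rates, fit a mixed model to the serial log volumes, allowing for repeated measurements of each mouse.
7. Analyze log final weight with the same diet and drug terms as a check on the calipers.

Mention the pathology findings when you write up, since they support your endpoint. No further staining is needed, and smaller treated tumors can be read as containing less cancer.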